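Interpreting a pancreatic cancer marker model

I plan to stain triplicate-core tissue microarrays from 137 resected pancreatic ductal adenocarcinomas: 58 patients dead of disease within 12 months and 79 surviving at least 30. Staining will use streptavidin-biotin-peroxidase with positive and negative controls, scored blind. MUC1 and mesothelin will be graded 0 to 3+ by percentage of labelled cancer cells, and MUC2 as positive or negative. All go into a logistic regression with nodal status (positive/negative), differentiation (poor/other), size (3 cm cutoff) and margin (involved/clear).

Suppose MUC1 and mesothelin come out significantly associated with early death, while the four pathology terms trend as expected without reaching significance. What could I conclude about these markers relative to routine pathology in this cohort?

The marker signal passes from tumour to cores, from cores to stain, and from stain to a grade. Cores can miss patchy expression, and endogenous biotin or peroxidase can add background. To create the association, however, these errors would have to track survival. With triplicate cores, negative controls and blind scoring of cancer cells, they are more likely to weaken it slightly.

Information is also lost on entering the model, where the markers keep four levels and the pathology terms keep two. For a roughly normal predictor with a linear effect, a balanced split retains about 64% of the information and four balanced tiers about 86%. That gives an advantage of roughly 15 to 20% in the test statistic, and probably less where staining grades cluster. It could move a borderline term across the significance threshold, but would not give an uninformative marker an association. These binary categories are also conventional ways to summarise pathology, so they are a reasonable comparator, although node counts and exact size could carry more information.

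Finally, 58 early deaths support seven terms only modestly. The pathology estimates will have wide intervals, particularly if most patients are node-positive. Their expected trends are compatible with real effects, and a significant term is not necessarily stronger than a nonsignificant one.

The supported conclusion is that MUC1 and mesothelin distinguish early death from long survival in this cohort after adjustment for the four routine features, and so add prognostic information to pathology as coded. The evidence for them here is clearer than for those features, without showing that pathology is unimportant. A formal claim that they predict better would need a comparison of cross-validated marker-only, pathology-only and combined models. Because intermediate survivors were excluded, the odds ratios describe these two extremes and may overstate performance among all resected patients.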